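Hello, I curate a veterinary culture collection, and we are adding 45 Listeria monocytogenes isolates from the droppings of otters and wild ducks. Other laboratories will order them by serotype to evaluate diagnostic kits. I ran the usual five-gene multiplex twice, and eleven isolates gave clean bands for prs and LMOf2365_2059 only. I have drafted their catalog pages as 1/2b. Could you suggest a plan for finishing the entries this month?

Publishing now could send customers 4b or 1/2a cultures labeled 1/2b. Your pattern is shared by the 4b clone ST782, which is missing LMOf2365_1900, and by 1/2a strains carrying LMOf2365_2059 without lmo0737. Both occur in surface water, where your animals feed. Your second run could not exclude them, since their genes really do give those bands.

Mark the eleven pages "serotype unconfirmed." Sequence those isolates and identify their clones by core-genome comparison with serotyped strains, ignoring any in silico PCR call. Alternatively, order full O and H serology. Release each page once its serotype is verified.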